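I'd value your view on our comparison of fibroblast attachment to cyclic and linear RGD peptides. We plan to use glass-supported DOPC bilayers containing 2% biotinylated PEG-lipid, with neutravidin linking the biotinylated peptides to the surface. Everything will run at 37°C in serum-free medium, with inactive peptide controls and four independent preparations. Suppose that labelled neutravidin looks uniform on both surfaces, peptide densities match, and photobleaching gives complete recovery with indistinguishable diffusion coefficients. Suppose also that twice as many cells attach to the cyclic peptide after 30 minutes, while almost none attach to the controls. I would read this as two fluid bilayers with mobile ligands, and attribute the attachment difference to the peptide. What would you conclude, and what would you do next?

The proposed reading is that peptide identity explains a twofold attachment difference between equally fluid surfaces. It would fail if some other difference between the surfaces produced the same counts.

Unequal ligand loading could do so, but peptide densities match. Patchy coverage or large aggregates could create adhesive spots, but the neutravidin is uniform. Defects too small to resolve could let cells reach glass or adsorbed protein, yet these should also support attachment on the inactive controls, where there is almost none. Serum-free medium and a 30-minute assay further limit any contribution from deposited matrix.

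A subtler possibility is that the lipids flow beneath a jammed protein layer, leaving the ligands stationary. That would matter if recovery had been measured only with a lipid dye. Here the stated label is on neutravidin, which carries the peptide, so its complete recovery and matching diffusion coefficients report on the ligand anchor itself. DOPC is also known to be far above its melting transition at 37°C. A tiny immobile fraction could escape detection, but nothing suggests that it would favour one peptide on otherwise identical bilayers.

Cells may gather mobile ligands into clusters, and fluid bilayers offer little resistance to lateral pulling. Those features could limit spreading and focal adhesion maturation, but the endpoint is early attachment, and both surfaces start with the same mechanics. Better clustering of the cyclic peptide would itself be a consequence of peptide identity. The direction also agrees with the known tendency of suitably cyclized RGD to bind integrins such as αvβ3 more tightly, although twice the attachment does not imply twice the affinity.

None of these alternatives fits the stated observations well. It is reasonable to conclude, with good confidence, that both bilayers present mobile ligands and that the cyclic peptide supports about twice as much attachment at 30 minutes under these conditions. The work should proceed as designed, and the next step is to report the ratio with its uncertainty across the four independent preparations.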